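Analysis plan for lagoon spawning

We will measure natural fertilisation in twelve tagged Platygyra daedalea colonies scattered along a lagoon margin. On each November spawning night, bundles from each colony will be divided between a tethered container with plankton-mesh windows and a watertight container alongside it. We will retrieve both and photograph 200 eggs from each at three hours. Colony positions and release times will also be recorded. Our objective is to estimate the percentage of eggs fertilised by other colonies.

The primary outcome will be total fertilisation multiplied by the proportion of genotyped larvae that are outcrossed. We will type larvae and adults at several hundred SNPs and allow each mother to be the sire. We will not subtract the watertight controls, because low fertilisation can be wholly selfed even when they read zero. Selfing may also emerge hours late. As support for this is slight, we will rescore both containers at six hours. Any batch lacking genotypes will be reported as an upper bound that may include no outcrossing.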